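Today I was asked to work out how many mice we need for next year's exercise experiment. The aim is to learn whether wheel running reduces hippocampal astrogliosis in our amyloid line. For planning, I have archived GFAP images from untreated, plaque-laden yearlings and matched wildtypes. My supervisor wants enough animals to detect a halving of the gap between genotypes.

My sample size depends on which gap I use. Overall GFAP coverage might be lower than wildtype if fading between plaques outweighs the clusters, so closing that gap needn't mean less gliosis.

I'll first calculate 100 × GFAP area / region area twice per mouse and subregion: from the full thresholded mask, then from only its objects above a piloted cutoff, initially 1400 µm². I'll report both and base the calculation for focal gliosis on the clustered value. This reversal isn't consistent across labs, so I must examine our archived overlays and test neighboring cutoffs.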